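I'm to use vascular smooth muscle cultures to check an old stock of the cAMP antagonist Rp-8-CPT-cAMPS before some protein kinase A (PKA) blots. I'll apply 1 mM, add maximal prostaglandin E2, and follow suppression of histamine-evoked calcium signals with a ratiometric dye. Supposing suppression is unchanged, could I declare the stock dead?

Uneven dye loading comes to mind first, but the ratio largely cancels that. What bothers me is judging an inhibitor under conditions so favorable to the signal that a remnant of activity could sustain it. Virus-like particle assays can hide inhibition when recipient cells get extra replication machinery, probably because it is no longer scarce.

My abundance would come from prostaglandin, which probably saturates the small PKA pool controlling calcium. Good antagonist leaves that maximum intact too, so I could discard a perfectly usable stock.

The reserve in calcium suppression tells me nothing about the blot's, so I'll test the stock on PKA-substrate phosphorylation itself. I'll choose an 8-Br-cAMP dose that matches prostaglandin's bands, then add antagonist to each. Active material should erase the analog's increase and remove only part of prostaglandin's. That pattern passes the stock, even with calcium suppression unchanged.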